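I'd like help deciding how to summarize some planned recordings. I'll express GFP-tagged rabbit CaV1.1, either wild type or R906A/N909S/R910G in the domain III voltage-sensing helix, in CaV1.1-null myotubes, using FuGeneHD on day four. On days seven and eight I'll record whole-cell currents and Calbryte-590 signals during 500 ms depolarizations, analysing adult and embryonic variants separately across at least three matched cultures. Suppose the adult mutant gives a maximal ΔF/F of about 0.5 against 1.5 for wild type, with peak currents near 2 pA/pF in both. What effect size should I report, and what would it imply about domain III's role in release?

The arithmetic gives a mutant signal one third of wild type, so I need to consider whether that reflects coupling or simply fewer channels in the right place. Poor expression or triad delivery would have to remove roughly two thirds of the working channels, and that should lower the current substantially too. Yet both currents are near 2 pA/pF. Full CaV1.1 current also depends on retrograde enhancement by RyR1, so channels stranded outside junctions should conduct poorly. Currents this small could conceal a modest difference, but a threefold loss would require a coincidental compensating rise in open probability. I think that unlikely, and GFP clustering offers an easy supporting check.

Calcium entry also contributes to fluorescence during a 500 ms pulse. However, the adult variant conducts little, and entry is similar in both groups, so it cannot create the difference. If anything, a shared influx component would make the loss of release look slightly smaller.

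I would also look at whether the mutant's fluorescence–voltage curve reaches a plateau. If it is still climbing at the strongest step, part of the deficit is a shift in voltage dependence. That would change the description of the defect while still implicating this sensor.

I would report a roughly 67% reduction in maximal ΔF/F for the adult variant, from 1.5 to 0.5, an absolute difference of 1.0, with its confidence interval and the unchanged peak current density alongside. I would add the fitted midpoints and keep the embryonic result separate. The finding implies that the domain III voltage sensor is important for coupling depolarization to calcium release, in a way separable from peak channel conduction. It would not mean that domain III supplies two thirds of release or acts alone, since the mutation may only partly disable it and ΔF/F is not a linear measure of release flux.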